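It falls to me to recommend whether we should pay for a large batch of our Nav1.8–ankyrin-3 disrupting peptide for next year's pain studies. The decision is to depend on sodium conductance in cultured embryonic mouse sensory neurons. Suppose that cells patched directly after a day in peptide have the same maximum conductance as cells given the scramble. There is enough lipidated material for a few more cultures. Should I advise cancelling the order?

I couldn't justify cancelling on that reading, because a working peptide gives it too. Embryonic mouse neurons only reveal the conductance loss, about one third, once cAMP has stimulated them. I'll spend the remaining material on a 24-hour pretreatment at 30 µM, followed immediately before patching by 250 µM 8-Br-cAMP for half an hour at 37°C. Then I'll measure maximum conductance in 500 nM tetrodotoxin against same-day scrambled controls stimulated identically. The purchase recommendation will wait for that comparison.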